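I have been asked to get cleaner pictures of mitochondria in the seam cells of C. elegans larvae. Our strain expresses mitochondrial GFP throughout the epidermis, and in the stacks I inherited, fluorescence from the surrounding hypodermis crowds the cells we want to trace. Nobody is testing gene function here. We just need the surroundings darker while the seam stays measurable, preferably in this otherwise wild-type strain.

Most people would first rebuild the reporter, assuming that any GFP RNAi would spread and erase both signals. Yet an intron-spaced GFP hairpin made in the hypodermis can darken it while leaving the seam visibly intact, with no transport mutation.

I will express one from dpy-7syn1, avoiding native dpy-7 because of its weak activity in dividing seam cells. I expect local silencing, but the evidence is slim and spread differs among labs. Before tracing anything, I will compare both tissues in carriers and non-carrier siblings, holding each tissue's exposure constant.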